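It is a mistake to read all the acid released by cells as sugar breakdown. When drugs block respiration and raise energy demand, even cells given no sugar appear to acidify their medium, probably through measurement bias or an unidentified acid source. Counting everything can exaggerate their capacity for glycolysis. In general, a signal with several sources overstates whichever one it is named after.

**Exercise**

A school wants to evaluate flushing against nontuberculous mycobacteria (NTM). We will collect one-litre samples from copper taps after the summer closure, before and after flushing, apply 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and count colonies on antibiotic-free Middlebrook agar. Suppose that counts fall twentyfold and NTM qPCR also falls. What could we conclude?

**Solution**

Colonies, like acid, can have several sources, and assigning them all to one inflates it. NTM correspond to glycolysis, and other CPC survivors to the unexplained acid. But there is no equivalent of sugar-free cells here, since flushing changes the background too.

In stagnant, microbe-rich first draws, under 10% of isolates may be NTM, whereas low-background taps can give 75% or more. Much of the twentyfold fall could therefore be a loss of competitors, exaggerating the benefit. The qPCR cannot identify the colonies, because stagnation can raise both groups together. So far, we could conclude only that CPC survivors and NTM DNA declined.

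To go further, run heterotrophic plate counts, taking thousands of CFU/mL as a rough warning of poor selectivity. Identify a random 10% or more of the Middlebrook colonies by MALDI-TOF mass spectrometry. Multiply each sample's count by its own NTM fraction, and compare the adjusted values, flagging first draws where competitors may have masked NTM.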